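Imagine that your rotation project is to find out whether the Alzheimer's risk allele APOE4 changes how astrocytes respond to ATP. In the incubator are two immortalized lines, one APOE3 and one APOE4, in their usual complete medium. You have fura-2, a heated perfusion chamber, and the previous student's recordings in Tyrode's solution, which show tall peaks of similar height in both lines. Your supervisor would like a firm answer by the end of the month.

Keep ten percent fetal bovine serum on the cells while you record. That choice can decide your answer. With serum present, expect APOE4 peaks to be roughly two and a half times as large. Take it away, and APOE3 cells increase both calcium entry and release from the endoplasmic reticulum, while APOE4 cells barely change. In two to five minutes the peaks match. You cannot outrun that, and it is still there the next morning.

So make up phenol-red-free DMEM with ten percent serum from a single lot, and hold it at pH 7.4 with HEPES or CO2. If you need saline, put the serum into Krebs-HEPES. B27 will not substitute. Load your dye, wash two or three times in the recording solution, and wait twenty to thirty minutes in it for de-esterification. Collect a baseline at 37 degrees, then apply 100 micromolar ATP. Remember that the ATP reservoir needs serum as well.

Next, make withdrawal a condition of its own. Move parallel coverslips into plain saline, or medium with lipoprotein-deficient serum, five minutes before recording. Give other withdrawn coverslips five minutes back in complete serum. You are looking for APOE3 peaks that go up and come down again while APOE4 holds steady.

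For the analysis, subtract background at each wavelength and divide F340 by F380. Report the resting ratio, the peak rise above it, and the fraction of that rise left at twenty seconds. Even in saline, APOE4 cells tend to rest lower and decay more slowly. Use at least three passages, test the genotype-by-medium interaction, and repeat with another serum lot. If peaks remain equal, check for dye saturation.

Finally, know the limits. The evidence comes from one pair of lines, lipoproteins are implicated only by depletion, and serum is not brain extracellular fluid. With primary or stem-cell-derived astrocytes, try both baths and account for sex, since the genotype difference may depend on it.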